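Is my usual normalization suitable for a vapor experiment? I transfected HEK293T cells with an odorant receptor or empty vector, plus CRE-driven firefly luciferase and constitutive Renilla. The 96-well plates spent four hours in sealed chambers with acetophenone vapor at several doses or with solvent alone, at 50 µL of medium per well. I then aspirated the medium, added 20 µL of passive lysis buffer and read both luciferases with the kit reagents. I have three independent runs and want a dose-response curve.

Divide each well's firefly signal by its Renilla signal, just as you normally would. That corrects for much of the variation in transfection and cell number, which is your main concern here.

A volume of 20 µL is a problem in vapor assays when living cells must respond and produce light under that little medium. The signal then weakens despite the shorter diffusion path. Your 20 µL is lysis buffer, added after exposure had ended. The cells all responded under 50 µL, and the kit supplies substrate at the reading, so there is nothing to correct or repeat.

Work through the data in this order.

1. Subtract the background of each channel, using untransfected lysate if you have it, or a reagent blank otherwise.
2. Inspect the raw Renilla values. Flag wells near background, since their ratios will be unstable. A steady decline at high doses may indicate toxicity.
3. Calculate the firefly to Renilla ratio for each well, and average the technical replicates within each run.
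4. Divide each dose's mean ratio by the mean solvent ratio for the same construct in that run. This gives fold induction.
5. Treat the empty-vector wells identically and plot them alongside. A rise that also appears there cannot be credited to your receptor.
6. Fit each run with response = bottom + (top − bottom) / (1 + (EC50 / dose)^h), where h is the Hill slope. If the curve never levels off, say that the EC50 is poorly determined.
7. Average the three log EC50 values and report their spread, treating runs as the independent replicates.

Label the horizontal axis as the concentration placed in the chamber, because you have not measured how much acetophenone dissolved around the cells. With that label, your standard analysis answers the question.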